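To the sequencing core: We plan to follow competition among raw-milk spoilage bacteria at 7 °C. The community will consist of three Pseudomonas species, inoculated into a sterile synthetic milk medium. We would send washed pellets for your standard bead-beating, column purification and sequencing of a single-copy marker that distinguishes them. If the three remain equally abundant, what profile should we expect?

Read proportions depend on getting into every member of a mixture, and a sturdy covering can make something plentiful look rare. Fungal walls, for instance, can gain nothing from a magnetic resonance enhancer until ground with it, probably because it cannot get in. In raw milk, beads without enzymes can likewise shortchange staphylococci and streptococci, although experience is mixed and it needs checking in such samples.

That explanation needs some members to be much harder to open than others. Yours are all pseudomonads, with the same thin Gram-negative wall, which standard extraction breaks readily, and your medium contributes no other bacteria.

Expect roughly a third of the reads from each, allowing for ordinary PCR variation. Send the pellets frozen, and we will use our standard procedure.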